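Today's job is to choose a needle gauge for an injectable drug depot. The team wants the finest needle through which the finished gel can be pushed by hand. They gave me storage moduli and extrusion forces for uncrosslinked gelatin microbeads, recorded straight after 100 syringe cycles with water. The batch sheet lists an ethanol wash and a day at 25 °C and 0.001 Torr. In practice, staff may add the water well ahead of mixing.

That pressure makes me doubt these numbers. Beads dried under high vacuum take up water slowly, even if never warmed, and they cannot stick together until their surfaces are hydrated. Mixing lasted under two minutes, so I may be looking at half-formed gel. Someone who adds water early could get a stiffer material that my chosen needle will not pass comfortably.

I will run three samples mixed at once and three left in water for 60 minutes first. Each gets 400 mg of beads, 1.6 mL of water and 100 cycles at one per second, with bead size and trapped air matched. If the rested ones are stiffer, I will remeasure extrusion force on rested material and size the needle from that. The hour's wait stays the default for this powder.

For immediate use, I will request beads air-dried for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Evidence across gelatins is thin, so I will confirm that they absorb a 20 µL droplet in about a second.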